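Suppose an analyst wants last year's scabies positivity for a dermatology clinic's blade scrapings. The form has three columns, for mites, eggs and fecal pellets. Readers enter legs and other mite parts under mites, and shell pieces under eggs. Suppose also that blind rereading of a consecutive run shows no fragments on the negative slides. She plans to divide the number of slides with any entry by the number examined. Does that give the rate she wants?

Adjusting upward for fragments would count some slides twice. Slides with scabies material fall into three groups: W, with an intact mite or egg; P, with pellets but neither of those; and F, with fragments alone. Among N slides, a checklist that excludes pieces gives (W + P)/N and loses F.

Here, pieces go under mites or eggs, so the entries already total W + P + F, and the blind rereading supports that. Her calculation therefore equals (W + P + F)/N. She should report it as planned.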